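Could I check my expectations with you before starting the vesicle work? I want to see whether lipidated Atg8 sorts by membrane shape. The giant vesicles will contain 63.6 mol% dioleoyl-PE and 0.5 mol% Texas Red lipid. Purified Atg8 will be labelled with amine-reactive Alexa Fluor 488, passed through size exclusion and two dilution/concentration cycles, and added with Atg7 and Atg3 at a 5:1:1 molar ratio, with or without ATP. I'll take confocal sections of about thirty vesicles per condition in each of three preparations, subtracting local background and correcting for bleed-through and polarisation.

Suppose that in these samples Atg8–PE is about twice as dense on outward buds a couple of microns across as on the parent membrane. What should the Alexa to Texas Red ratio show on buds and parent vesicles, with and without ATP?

Atg7 uses ATP to activate the C-terminal glycine of Atg8 and passes the protein to Atg3, which joins it to the PE headgroup. With that much DOPE there is plenty of substrate, so the reaction should anchor labelled Atg8 in the outer leaflet. Once you subtract the soluble background, Alexa reports the amount of bound protein and Texas Red reports the amount of membrane in the same pixels. Dividing one by the other gives relative protein density, and largely cancels the difference in how a confocal section cuts a small bud and a large sphere.

That requires the lipid dye to be evenly distributed, so could it sort by curvature too? A bud two microns across has a radius of about 1,000 nm, against a bilayer thickness of about 4 nm. To a single lipid that is practically flat, and any sorting would be tiny beside a twofold effect. The buds are also large enough to resolve, and you are already correcting for polarisation and bleed-through. Leftover reactive Alexa could in principle label PE directly, but hydrolysis and your clean-up should leave very little.

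So with ATP, expect a clear green rim on both parent and bud, with the Alexa to Texas Red ratio about twice as high on the bud. The absolute ratio will depend on labelling, detector settings and the extent of conjugation, so divide each bud by its own parent. Those values should cluster around two in each of your three preparations.

Without ATP, no Atg8–PE forms. The membranes will still be red, but the background-subtracted Alexa signal should be close to zero on parents and on any buds present, giving a ratio near zero for both. Report those ratios directly, since a bud-to-parent quotient there would just be noise divided by noise.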